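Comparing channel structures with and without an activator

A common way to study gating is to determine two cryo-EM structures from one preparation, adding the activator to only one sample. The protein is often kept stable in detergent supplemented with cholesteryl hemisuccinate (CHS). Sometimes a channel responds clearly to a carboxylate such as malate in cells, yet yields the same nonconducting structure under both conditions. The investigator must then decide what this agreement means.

Missing voltage is a tempting explanation, but the additive should be tested first. Where lateral openings connect the ligand site to the membrane, CHS can insert its sterol and offer its succinate to the ligand-binding arginines. Both samples may then settle into lipid-plugged states. Because CHS partitions into micelles, a large excess of soluble ligand offers no assurance.

After checking the maps for sterols touching those residues, repeat the purification with CHS absent from solubilization onward and other conditions constant. Image this material with and without ligand. Classify all datasets equally on the pore and its lateral openings, without symmetry, since averaging blurs asymmetric lipids. Compare side chains and pore contents, as backbones may barely move. Radii calculated with and without modeled lipids distinguish a plug from a protein constriction.

Support for this mechanism is limited to one channel, and proposed contacts need testing by mutagenesis and patch clamp. Until the comparison is complete, a negative result holds only in the presence of CHS. If omission has no effect, bilayers and voltage come next.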